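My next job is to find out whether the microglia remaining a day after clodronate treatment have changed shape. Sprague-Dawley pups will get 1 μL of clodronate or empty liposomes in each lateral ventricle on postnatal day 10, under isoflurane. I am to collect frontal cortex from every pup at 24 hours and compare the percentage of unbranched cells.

Can I trust the empty liposomes as my baseline? Given on day 2, they reduce the amoeboid percentage on their own, so I would need saline pups, plus uninjected ones if I were interpreting a later stress deficit.

These injections fall on day 10 under isoflurane, however. Under those conditions empty liposomes produce no detectable shape change at 24 hours, which is exactly my endpoint. They are a reasonable control here, so I'll run the two groups as planned and score the slides blind.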